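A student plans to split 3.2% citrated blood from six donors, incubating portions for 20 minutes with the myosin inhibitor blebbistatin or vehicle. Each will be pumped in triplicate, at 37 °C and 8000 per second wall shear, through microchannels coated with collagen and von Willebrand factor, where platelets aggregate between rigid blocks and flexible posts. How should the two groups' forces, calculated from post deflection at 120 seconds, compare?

I start with what bends the posts. Platelets caught by von Willebrand factor and collagen activate, link up through their integrins and pull using nonmuscle myosin IIA. Blebbistatin inhibits that motor, and 20 minutes should be enough for it to enter the cells. Initial capture needs little myosin activity, so I expect aggregates to form in both groups.

I do wonder about citrate, since contraction depends on calcium signalling. To hide the drug's effect, it would have to nearly abolish force in the vehicle samples. But citrated blood retains roughly tens of micromolar free calcium, along with some magnesium, which supports integrin binding. Platelets also release calcium from internal stores and activate myosin through Rho kinase. Citrate may lower absolute force, but both portions of each donor's blood share it, so the comparison holds.

Could flow alone bend the posts? Drag may add some deflection, but the upstream block partly shelters the post, and contraction pulls it towards the block, against the flow. I would not expect drag to erase the difference.

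At an effective dose, I expect clearly lower force at 120 seconds with blebbistatin than with vehicle, though probably not zero. I would compare the six donors' paired triplicate means.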